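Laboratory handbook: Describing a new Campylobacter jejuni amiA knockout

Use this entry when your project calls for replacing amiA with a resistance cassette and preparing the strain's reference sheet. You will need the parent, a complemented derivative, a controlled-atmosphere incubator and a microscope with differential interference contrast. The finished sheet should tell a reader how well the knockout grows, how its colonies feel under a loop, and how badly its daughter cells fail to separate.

Arrange to collect data as soon as the knockout is isolated. At first it grows very slowly, forms tacky colonies and makes some very long chains. Restreaking speeds its growth, returns its texture to normal and, by five passages, removes the longest chains. This description comes from bench experience and micrographs of one strain and has no counts behind it. Follow the steps for every new knockout.

1. Write the passage number on each plate, starting at the selection plate. A date does not tell a reader how many transfers have occurred.
2. Pick independent isolates and freeze a portion of each immediately. Freezing is the first thing to try for keeping early material, but its ability to preserve this phenotype is untested, so continue with the live cultures.
3. Streak the earliest growth, the parent and the complemented strain on Mueller-Hinton agar. Incubate at 38°C in 6% oxygen and 12% carbon dioxide. Plates are necessary because the mutant does not grow in broth. If the complement is unfinished, add it later, since waiting costs passages.
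4. At 24 hours, record growth and texture. A fixed time keeps plate age from confusing the comparison.
5. Image cells on a 1% agar slab by differential interference contrast. Photograph clumps as well as free cells, or you risk excluding the worst chaining.
6. Make five passages and repeat steps 3 to 5. Compare each trait separately, because recovery is partial. Expect short chains and loss of motility to persist.
7. File complementation and sequencing results as evidence about the genotype and its link to the defects. Neither establishes original severity, and the milder descendants show no detectable suppressor.
8. Fill in the sheet's severity statement from the least-passaged isolates. Put their descendants in the adjacent column, and head both columns with their passage numbers.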